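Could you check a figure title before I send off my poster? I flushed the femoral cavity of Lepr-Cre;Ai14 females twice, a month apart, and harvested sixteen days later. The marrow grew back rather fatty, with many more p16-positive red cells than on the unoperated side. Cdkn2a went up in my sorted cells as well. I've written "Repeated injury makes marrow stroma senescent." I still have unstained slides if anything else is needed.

Hold that title, because those red cells are probably mostly adipocytes. Injured stroma turns into fat that stays red, and your sort loses most fat cells, so the qPCR can't tell you what stained.

Stain the spare slides for p16, perilipin, and LepR, checking nuclear ownership in z-stacks. In each femur, count total and p16-positive red cells per area, separately for adipocytes and perilipin-negative LepR-positive stroma. Your claim needs at least a higher percentage positive within stroma than on the control side. Meanwhile, use "Repeated injury increases p16 in Lepr-lineage cells, likely adipocytes."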